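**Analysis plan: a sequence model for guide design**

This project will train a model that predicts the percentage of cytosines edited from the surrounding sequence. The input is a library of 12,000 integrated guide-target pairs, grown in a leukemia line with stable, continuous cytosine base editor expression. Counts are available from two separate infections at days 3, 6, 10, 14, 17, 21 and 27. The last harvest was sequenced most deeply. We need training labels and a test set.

Counts like these arise from two processes: the editor converts cytosines, and cells multiply at different rates. If editor activity slows growth, weakly editing cells gain ground however many cells are carried. This may explain why editing can decline and become less reproducible after roughly three weeks. Despite its depth, day 27 could therefore teach the model low, noisy values.

Labels will be built as follows.

1. Require 100 reads per guide in each sample compared.
2. Chart daily mean C-to-T editing at positions 4–8, alongside per-position replicate correlations and correlations between days.
3. Select the run of harvests where editing is near its peak and agreement is high. Expect days 10–17, but follow the chart, since that range rests on a single cell line. Include later harvests only if they hold steady.
4. Within each infection, calculate summed edited reads / summed total reads over that run for each guide and position.
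5. Compare infections by correlation and mean squared difference, then merge them.
6. Divide by each guide's correctly paired fraction, obtained by sequencing guides with their targets in early DNA.

We will then hold out test guides, keeping all positions of a guide together, and fit the model.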